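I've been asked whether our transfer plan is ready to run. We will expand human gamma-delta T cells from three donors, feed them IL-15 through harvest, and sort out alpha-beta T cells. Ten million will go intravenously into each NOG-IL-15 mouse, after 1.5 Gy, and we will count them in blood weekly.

Graft-versus-host disease is the obvious worry, but the sort removes its main agents. I'm more interested in the abrupt move from stimulation to test. Living material keeps its physiological state for a while after its surroundings change. Rat fat, for instance, can ignore a hormone in culture because the donor fasted, probably through shortage of a signalling protein.

Our cells could likewise arrive still stimulated. NK cells taken straight from cytokine expansion can make irradiated IL-15 mice lose weight within two days, probably through activation, and some donors are much worse. We could lose one donor's whole group. Labs disagree even about NK cells, so for gamma-delta cells this is only my suspicion.

I want a pilot first. With NK cells, washing and withholding all cytokines for the last two to four days can prevent the loss without reducing engraftment. I'll split each culture, rest half for two days, and compare viability, daily weights and blood counts, including irradiation-only controls. Since 1.5 Gy is hard on this strain, I'll start at 0.9 Gy, four days before transfer.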